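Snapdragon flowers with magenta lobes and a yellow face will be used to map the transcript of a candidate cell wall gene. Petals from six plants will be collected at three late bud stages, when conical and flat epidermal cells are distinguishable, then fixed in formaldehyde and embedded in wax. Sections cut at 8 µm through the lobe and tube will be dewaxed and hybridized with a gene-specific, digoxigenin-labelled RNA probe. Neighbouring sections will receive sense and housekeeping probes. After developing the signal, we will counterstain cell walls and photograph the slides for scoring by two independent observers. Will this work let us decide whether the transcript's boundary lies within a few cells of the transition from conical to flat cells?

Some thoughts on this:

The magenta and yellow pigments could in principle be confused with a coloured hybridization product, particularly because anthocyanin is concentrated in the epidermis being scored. However, scoring comes after dewaxing, hybridization and many washes, when little colour is likely to remain, and any residue would also show in the sense sections. Would losing the colour remove a necessary landmark? The question concerns conical and flat cells, whose shapes are held by their walls. Those walls survive processing and are counterstained in the very section that carries the signal.

Shrinkage moves cells and transcript together, leaving a distance counted in cells unchanged. An 8 µm section may graze an occasional cone and make it look low, but that should shift the apparent transition by only a cell or two. Six plants and two observers will reveal the scatter. If one cell type merely has less cytoplasm or poorer RNA preservation, the housekeeping probe should show the same step and expose the false boundary.

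Yes, provided the transcript is detectable, this design is very likely to show whether its boundary falls within a few cells of the change in shape. The work can proceed as planned.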